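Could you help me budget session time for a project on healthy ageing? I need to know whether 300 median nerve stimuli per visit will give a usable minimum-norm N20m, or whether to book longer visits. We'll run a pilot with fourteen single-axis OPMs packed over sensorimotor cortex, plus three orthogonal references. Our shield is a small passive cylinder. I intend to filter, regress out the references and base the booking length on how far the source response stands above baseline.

Settle the processing before you settle the visit length. With your equipment, stopping at reference regression costs roughly two-thirds of the best source signal-to-noise ratio (SNR), so you could end up booking long visits unnecessarily.

The step to try is first-order homogeneous field correction (HFC). At each time point, it fits a uniform field to the array and subtracts it. Some brain signal goes too, and your sensor N20m will be about half its former height. Don't let that put you off. SNR generally improves at both sensors and sources, and minimum-norm amplitudes decline only slightly. Brain fields may look especially uniform over a small patch, but that is only a possible explanation for the loss.

Here is how I would handle the pilot.

1. Apply mains notches and a 3–150 Hz band-pass, remove bad channels, and run your reference regression.
2. Save two copies and apply first-order HFC to one. Be cautious about second order, which removes eight spatial dimensions instead of three and has no established effect in this setup.
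3. Epoch both, average the same 300 trials on the same channels, and use the same inverse method.
4. For every sensor and source region, compute |peak mean − baseline mean| / baseline standard deviation. Use 3 ms around the peak and a baseline of −0.2 to −0.1 s.
5. Compare each participant's highest values between copies. Don't count on as large a difference at the sensors as at the sources.
6. Inspect where those maxima lie across the group. Without HFC, expect the best site to move backwards from the central areas. Treat this as a plausibility check, since the site depends on noise and doesn't measure localisation accuracy.

If HFC generally raises SNR with plausible peak sites, keep it and judge the 300-trial visit from the corrected values. If results are mixed, present both budgets. Otherwise, budget from the uncorrected data.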